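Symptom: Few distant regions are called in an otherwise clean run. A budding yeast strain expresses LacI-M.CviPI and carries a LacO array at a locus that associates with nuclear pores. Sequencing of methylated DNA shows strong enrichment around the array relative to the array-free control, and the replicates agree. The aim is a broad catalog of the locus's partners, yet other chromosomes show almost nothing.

Most people first add inducer or sequence more deeply. Extra enzyme also raises background, however, and extra reads cannot recover encounters that never happened. Good local enrichment shows that recruitment works, but it does not establish long-range sensitivity.

Check the insertion's position first. Open an Mlp1 binding track and measure to the closest peak, looking both upstream and downstream. A gap of about 3 kb or less can cost you most of the distant calls. The likely reason is that the pore holds adjacent chromatin fairly still, although that motion has not been measured directly.

If the gap is that small, reinsert the array about 7–9 kb from the peak, making sure it does not land beside another. Avoid going much farther, because partners then increasingly lie away from pore sites. Repeat with the same induction and calling thresholds.

A large rise in distant calls with steady local signal points to placement. If the list stays short beyond 6 kb, the locus may truly have few partners. Record the gap with both results.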